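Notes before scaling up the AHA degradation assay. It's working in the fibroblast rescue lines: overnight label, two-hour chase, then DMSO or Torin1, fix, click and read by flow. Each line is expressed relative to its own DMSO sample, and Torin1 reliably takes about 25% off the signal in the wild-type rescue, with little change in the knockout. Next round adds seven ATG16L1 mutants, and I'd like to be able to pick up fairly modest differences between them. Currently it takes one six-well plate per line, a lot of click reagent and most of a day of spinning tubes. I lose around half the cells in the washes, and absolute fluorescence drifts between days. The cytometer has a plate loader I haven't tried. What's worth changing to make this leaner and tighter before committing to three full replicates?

The biggest gain would come from barcoding each line's DMSO and Torin1 samples and pooling them before the click. After fixation, stain them with different amounts of an amine-reactive dye well separated from the click fluorophore, wash, quench and combine. Each pair then shares one reaction and the same washes, which saves reagent and tightens the ratio. Swap the barcodes between replicates to catch dye bias.

I'd also move to 24-well cultures and process in 96-well V-bottom plates, with about 50 µL per click. Put 1% BSA in the washes, spin fixed cells at about 800 g for five minutes, and leave a little liquid behind to cut losses. Try the loader on spare cells with mixing on, aiming for 10,000 singlets per sample.

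Normalising medians to each line's DMSO handles the daily drift, but hides basal defects. A mutant lacking the WD40 domain, for example, can have poor basal turnover yet still respond to Torin1. That varies between systems, so check yours by fixing an end-of-chase sample as a third barcode and comparing the fraction of label retained in DMSO across lines, allowing for growth differences. Put wild-type rescue, knockout and no-AHA controls on every plate. Make one fresh click master mix, adding ascorbate last.

Before committing, pilot wild type, knockout and a wild type with bafilomycin against the six-well method, on two days. With a 25% window, a mutant that loses a fifth of its activity shifts only five percentage points, so use triplicate wells and let the between-day scatter decide whether three replicates are enough. If barcoding proves fiddly, the plate format alone is still worth having.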